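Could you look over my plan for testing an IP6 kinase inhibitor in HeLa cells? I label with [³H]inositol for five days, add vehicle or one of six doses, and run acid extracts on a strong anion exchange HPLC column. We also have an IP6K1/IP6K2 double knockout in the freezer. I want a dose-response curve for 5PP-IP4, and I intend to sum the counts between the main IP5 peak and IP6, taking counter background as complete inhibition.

Narrow that window first. It includes an earlier peak, I(2,3,4,5,6)P5 or its enantiomer, which can rise without IP6Ks and mask your response. Locate both peaks with standards and integrate each alone.

Next, let the knockout define complete inhibition, after confirming that IP6K3, IP7 and IP8 are undetectable. The 5PP-IP4 peak can be mostly IP6K-dependent yet retain an unidentified co-eluting remnant. Using parallel, lipid-normalized samples, calculate R as knockout divided by vehicle-treated wild type. Your inhibitable share is 1 − R, assuming a constant remnant. Measure it yourself, because evidence beyond one cell line is lacking.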